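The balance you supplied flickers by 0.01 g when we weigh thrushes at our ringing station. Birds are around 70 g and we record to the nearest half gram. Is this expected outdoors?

Yes, that is normal outdoors, and you can carry on using the balance. A flicker of 0.01 g is one fiftieth of your recording interval and about 0.014% of a 70 g thrush. The slightest breeze or movement from the bird will cause it.

Keep the balance level on a firm surface, tare the pot or bag before each bird, and check it against a 50 or 100 g weight at the start of the session. If gusts ever move the reading by a few tenths of a gram, standing it inside a deep plastic box should settle it.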